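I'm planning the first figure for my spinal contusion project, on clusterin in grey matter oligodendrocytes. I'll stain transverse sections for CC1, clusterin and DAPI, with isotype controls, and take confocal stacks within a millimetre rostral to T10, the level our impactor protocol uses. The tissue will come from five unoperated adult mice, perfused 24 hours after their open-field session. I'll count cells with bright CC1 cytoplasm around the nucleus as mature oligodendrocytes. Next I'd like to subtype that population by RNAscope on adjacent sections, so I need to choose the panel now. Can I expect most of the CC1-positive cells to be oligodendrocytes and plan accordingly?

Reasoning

What does CC1 actually bind? It was raised against APC, but it recognizes Quaking 7, an RNA-binding protein abundant in mature oligodendrocytes. Astrocytes can also express Quaking proteins and sometimes stain. That could matter here, since astrocytes make plenty of clusterin.

When would I worry most about that? I would worry in injured cord, where reactive glia make the marker less dependable. Are these cords injured? No, the mice are unoperated. T10 is only a landmark, with no impact or laminectomy nearby. Could the open-field session provoke gliosis? It involves mild novelty and ordinary walking. I see no reason for it to make spinal astrocytes brightly CC1-positive a day later.

Does grey matter create its own problem? Oligodendrocytes are sparser there, and some sit tightly against neurons. But you require bright cytoplasm around a nucleus in confocal stacks. That should exclude most weakly stained astrocytes and overlapping neighbours. Could fixation or lipofuscin mimic the signal? Lipofuscin is granular and most obvious in large neurons, and your isotype sections will show that background. Secreted clusterin may lie against a cell that did not make it, but that does not alter the cell's CC1 identity.

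Will the identity carry over to RNAscope? Adjacent sections sample the same population, though mostly different cells. A normal subtyping panel with a lineage anchor handles that. I would use Sox10 with Ptgds and Klk6 as mature subtype markers. I expect Ptgds to be better represented in grey matter and Klk6 in white matter.

Yes, I am confident that most bright CC1-positive cells in these healthy cords will be oligodendrocytes. Choose the oligodendrocyte subtype panel now and count as you planned.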